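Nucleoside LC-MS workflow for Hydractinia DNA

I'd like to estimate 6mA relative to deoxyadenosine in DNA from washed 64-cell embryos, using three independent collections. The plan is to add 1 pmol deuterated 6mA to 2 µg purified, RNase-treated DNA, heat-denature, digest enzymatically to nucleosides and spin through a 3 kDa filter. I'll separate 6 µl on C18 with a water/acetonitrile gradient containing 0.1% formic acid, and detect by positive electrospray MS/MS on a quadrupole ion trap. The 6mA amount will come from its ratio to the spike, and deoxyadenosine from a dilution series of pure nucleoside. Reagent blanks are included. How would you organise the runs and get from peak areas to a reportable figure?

Let's imagine our figure came out too high despite clean blanks and a good calibration curve. The spike corrects 6mA for losses and suppression, but nothing corrects deoxyadenosine (dA). If the digest halved its signal, our fraction would double. That needs something abundant to coelute, though, and on C18 salts run early, the other major nucleosides normally separate from dA, and the filter removes enzymes. We'd expect a modest bias, roughly tens of percent at worst, which matters little for an abundance estimate. Overload is the more practical concern: 2 µg DNA gives roughly 2 nmol dA, so we should measure it in a diluted aliquot, which also reduces suppression.

Our blanks also can't see bacteria arriving with the embryos. If their DNA had 1–2% of its adenines methylated, 0.1% contamination would add roughly 10–20 ppm. Washing makes a large contribution less likely, but a result that low would warrant 16S qPCR before we attributed it to Hydractinia.

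The plan is sound, so we run solvent, spiked reagent blanks, ascending standards, a wash, then the three collections in mixed order with check standards between them. We include known 6mA/spike mixtures and confirm that two dilutions of one digest give the same back-calculated dA. We integrate 252→136 for dA, 266→150 for 6mA and the corresponding labelled transition, checking retention times. Total 6mA is the light/heavy area ratio times 1 pmol, corrected for relative response, minus the blank. Total dA is the concentration from the curve times the dilution factor and the whole digest volume, since the spike also refers to the whole digest. We report 6mA/dA × 10⁶ for each collection, with the mean, standard deviation and blank-based quantification limit. For example, 0.1 pmol over 2 nmol is 50 ppm.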